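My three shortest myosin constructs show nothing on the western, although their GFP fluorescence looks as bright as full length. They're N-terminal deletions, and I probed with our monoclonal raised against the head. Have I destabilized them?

Probably not. Your antibody recognizes the head, which is at the N terminus, so the three shortest constructs have most likely lost its epitope. Their normal GFP brightness also argues against destabilization.

To confirm it, I'd do the following:

1. Reprobe the membrane, or run the same lysates again, with anti-GFP. Include full length and untransfected cells, and expect each fragment's mass plus about 27 kDa. Bands of the right size and similar intensity settle the matter.
2. Look for a strong band near 27 kDa. Free GFP from cleavage or internal initiation can keep cells bright without intact fusion. If it dominates, check the reading frame and junction, then try a different linker or endpoint.
3. If anti-GFP shows nothing, check extraction and transfer. Myosin tails can assemble and pellet in low salt, so lyse directly in SDS sample buffer. Conditions chosen for full-length myosin can also run small fragments off the gel or through the membrane, so use a gradient gel and a shorter transfer.

Use anti-GFP to compare expression across the whole series from now on, with a tail antibody as the alternative. You have probably also mapped your monoclonal: its epitope should depend on residues between the start of the shortest construct it detects and the start of the first one it misses.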